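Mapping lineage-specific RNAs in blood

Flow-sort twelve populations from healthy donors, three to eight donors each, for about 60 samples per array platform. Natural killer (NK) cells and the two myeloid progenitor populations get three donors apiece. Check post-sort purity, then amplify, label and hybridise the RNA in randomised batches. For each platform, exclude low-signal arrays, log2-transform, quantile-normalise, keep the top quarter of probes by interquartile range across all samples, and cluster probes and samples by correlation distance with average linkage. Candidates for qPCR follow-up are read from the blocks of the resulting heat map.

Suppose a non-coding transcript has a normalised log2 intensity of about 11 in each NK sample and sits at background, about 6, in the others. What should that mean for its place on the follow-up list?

A difference of five log2 units is roughly 32-fold in intensity, so the first question is whether handling could create it. Sorting antibodies can stimulate receptors, and shear and time in buffer can induce stress transcripts, but a brief, cold sort is unlikely to produce such a large, consistent, NK-only signal. Amplification, labelling and hybridisation favour certain sequences, but do so across populations, and batches are randomised. Quantile normalisation should preserve a gap this large. The signal is therefore credible.

The next question is whether it reaches the heat map. The interquartile range measures the spread of the middle half of the samples. Three NK samples among 60 make up only the top 5%, so both quartiles fall among the background values near 6. The probe's interquartile range is essentially background noise, and would be the same if the NK values were 15. Expression would need to extend to roughly 15 samples to lift the upper quartile. Competing against probes that vary across many populations, this one is very unlikely to make the top quarter. Even a transcript confined to an eight-donor population faces the same problem.

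The transcript deserves a high place on the list, but as planned it will almost certainly be discarded before clustering and never appear. Any NK block will mostly contain transcripts shared with other populations, such as T cells. The filter should instead retain probes clearly above background in all donors of at least one population, followed by ranking with moderated contrasts between populations. This transcript should then emerge as a leading NK candidate for qPCR.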